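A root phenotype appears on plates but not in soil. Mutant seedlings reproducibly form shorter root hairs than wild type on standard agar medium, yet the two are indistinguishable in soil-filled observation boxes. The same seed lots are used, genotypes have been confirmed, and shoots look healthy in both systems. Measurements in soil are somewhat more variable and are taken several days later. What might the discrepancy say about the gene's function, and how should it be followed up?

The likeliest reading is that the gene is needed for full hair elongation only under certain conditions, and that plates expose a requirement that soil removes or compensates for. However, the two assays also differ in age and precision, so those should be excluded first.

Age is the easiest to test, because the mutant may simply catch up. Measure both systems at the same two ages, such as days 5 and 10, using mature hairs on primary roots. Then check whether the confidence interval for the soil difference excludes an effect as large as that on plates. If it does not, the soil result is inconclusive and needs more plants. Particles can also hide the tips of long hairs and flatten a real difference, so score only fully visible hairs, blind, with the plant as the replicate.

If the discrepancy survives, change the plates one factor at a time. I would start by shading the roots, omitting sucrose and lowering phosphate from the roughly 625 µM in half MS to 10 to 50 µM. Rescue by shading or sucrose removal would suggest a role in light or sugar responses. Rescue by low phosphate would suggest that the starvation response, which strongly promotes hair growth, bypasses the gene. Also try 10 mM MES at pH 5.7. The usual 0.5 g/L (about 2.5 mM) buffers weakly, so a mutant that pumps out extra protons can acidify the agar enough to shorten its own hairs, an effect soil may buffer away. If stronger buffer rescues it, check acid release on bromocresol purple plates. Next, compare porous tape with a tight seal for ethylene effects, then vary pH and gel strength for a cell wall or mechanical defect. Keep both genotypes on each plate, use about 15 roots each in three sowings, and test the genotype by treatment interaction. Check that the mutant actually improves, since the gap also closes when wild type gets worse.

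If nothing rescues it, compare sterilised, untreated and reinoculated soil to test for microbial compensation, bearing in mind that autoclaving alters nutrients. A paralogue induced in soil is another candidate, testable by expression and then a double mutant.

Before investing heavily, confirm the plate phenotype with a second allele or complementation. Until a cause emerges, describe it as a hair elongation defect on agar.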